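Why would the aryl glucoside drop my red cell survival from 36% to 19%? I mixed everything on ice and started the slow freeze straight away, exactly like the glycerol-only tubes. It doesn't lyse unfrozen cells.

My best bet is mixing on ice and freezing straight away, which can make an otherwise helpful glucoside harmful. Glycerol enters red cells quickly even when cold, so your controls were protected, but the glucoside seems to need warmth and time to enter or interact with the membrane. Left outside, it may add osmotic stress that cells tolerate until freezing concentrates everything, though the mechanism is uncertain. Try 5 to 10 minutes at room temperature before cooling, staggering tubes to keep exposure equal. Half an hour can erode the benefit, and the window may differ between glucosides. Check too that the final glycerol and salt concentrations really match between tubes.

The next possibility is the wrong dose. Aryl glucosides are mildly amphiphilic and become several times more concentrated as ice forms, so a harmless starting dose can damage membranes during a slow freeze. Your unfrozen test doesn't rule that out. Using less may fix it, but too little can also be worse than none. If the stock contains DMSO or ethanol, give the controls the same amount.

Third, if you aren't seeding the ice, tubes will supercool by different amounts, which could produce a gap like this in a small experiment. Nucleate each just below its freezing point, around −6 to −8°C for 15% glycerol, by touching the wall with forceps chilled in liquid nitrogen. Hold for five minutes, then continue at 1°C per minute.

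You can separate these in one run. Freeze zero, quarter, half, full and, if soluble, double doses in triplicate, both with and without the room temperature incubation. Use one blood sample, seed everything and thaw quickly at 37°C. If incubation closes or reverses the gap, it was the cold start. If the gap persists after incubation and varies with dose, suspect the concentration. If the gap disappears in both sets, suspect nucleation or ordinary scatter. Include a frozen, cell-free glucoside blank, because any precipitate can read as hemolysis.

Should no dose beat glycerol alone, try cooling faster or switch inhibitors. Slowly frozen red cells suffer largely from concentrated solutes, and inhibiting recrystallization alone won't protect them from that.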